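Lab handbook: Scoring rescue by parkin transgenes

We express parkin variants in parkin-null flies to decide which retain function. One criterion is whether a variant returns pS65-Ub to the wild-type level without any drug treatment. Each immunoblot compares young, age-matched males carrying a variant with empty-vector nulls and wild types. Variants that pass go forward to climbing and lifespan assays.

1. Bead-beat 5–20 whole flies in 180 µL of cold RIPA plus protease and phosphatase inhibitors before any centrifugation. Mitochondrial preparations miss much of the mutant signal, probably by losing the enlarged, damaged organelles that carry it, so inactive variants could appear to rescue.

2. Clear the lysate, blot 30 µg and normalise to total protein, because ATP5A underrepresents those organelles.

3. Score rescue only when empty-vector nulls clearly exceed wild types. Without that gap, a faint variant lane says nothing about function.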